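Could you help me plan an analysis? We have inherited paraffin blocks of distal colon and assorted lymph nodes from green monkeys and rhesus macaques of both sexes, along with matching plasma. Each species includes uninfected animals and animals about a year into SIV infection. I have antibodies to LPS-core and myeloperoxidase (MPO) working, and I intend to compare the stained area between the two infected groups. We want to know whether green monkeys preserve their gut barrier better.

Staining in the lamina propria builds up from what leaks in, what cells take up and retain, and which cells normally live there. The balance differs between your species. Healthy green monkeys show more colonic LPS and MPO than healthy rhesus, overlapping some chronically infected rhesus, yet have intact epithelium and almost no LPS in peripheral nodes. Your comparison could therefore hide or reverse the real difference. I would proceed as follows.

1. Establish an uninfected baseline for each species and tissue. This matters most. Stain the groups together, with chronically infected rhesus as the positive control.
2. For both markers, calculate 100 × positive area / tissue area, averaging 9–12 fields at 200× per animal. Judge the change from each species' baseline against variation between animals.
3. Stain for claudin-3. Trace three or four stitched stretches of epithelium at 100× and calculate 100 × damaged length / total length.
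4. Add polyclonal anti-E. coli. Expect it to be sparse in green monkey colon even where LPS is plentiful.
5. Apply both microbial stains to a distant node, such as the axillary. They can be abundant there in chronically infected rhesus.
6. Check each animal's result against its plasma LPS, soluble CD14 and intestinal fatty acid-binding protein.

Read strong but unchanged colonic staining, a continuous lining and clean nodes as local containment. That is what I would expect of your green monkeys, whose brief MPO rise around days four to six will be long past. Read staining above baseline, with breaks and microbial products in distant nodes, as barrier failure.

The green monkey baseline rests on a few Caribbean-origin adult males from one facility, and diet, microbiota or staining batch could contribute to the species gap. There is no reliable fold difference to aim for, so use your own controls and inspect the females separately.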